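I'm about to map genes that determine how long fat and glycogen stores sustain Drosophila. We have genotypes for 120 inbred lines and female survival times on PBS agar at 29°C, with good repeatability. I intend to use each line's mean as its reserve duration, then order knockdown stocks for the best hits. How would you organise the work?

Validate the phenotype before mapping it. PBS can shorten life by days relative to what stores would support, so your hits could include genes for tolerating that medium. Your data remain a fair comparison of survival on PBS, but repeatability cannot make them reserve durations.

First, pour 2% agar containing just the buffer, salts and trace metals of the published holidic diet, at their normal concentrations. Exclude its sugar, amino acids, lipids, vitamins and nucleic acid precursors. Book the incubator for ten days or so, as the longest survivors may approach that.

Next, take lines spanning your range and test them on this medium, PBS and plain agar together. Add a mineral arm at the same pH without acetic acid to control for its calories. Use 15 mated females per vial, flip every two days, and check twice a day. Test dying flies for leftover triglyceride and glycogen.

This pilot matters because the effect has had little independent checking. If survival lengthens, phenotype the whole panel again on mineral agar, since no general conversion exists. Map those values before buying stocks.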